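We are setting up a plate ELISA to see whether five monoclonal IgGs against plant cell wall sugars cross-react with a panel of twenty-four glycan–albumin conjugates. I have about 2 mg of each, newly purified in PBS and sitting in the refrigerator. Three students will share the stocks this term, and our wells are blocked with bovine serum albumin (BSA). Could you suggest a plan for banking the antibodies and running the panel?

The usual plan is to freeze the stocks without additives and approve them by size-exclusion chromatography. Its weakness is that freezing can give IgG new binding that the chromatogram misses. Your students could then report a selective cross-reaction that the original antibody never had.

Record the concentrations now, and run the panel on unfrozen material for a baseline. Then add 100 µL of 10% BSA to each 900 µL of stock and note the 10% drop in concentration. This 1% BSA is the step that matters most. Trehalose at 0.2 M is an alternative, though it might compete if any clone recognizes glucose. Snap-freeze one-experiment portions, keep them at −80 °C, and discard thawed leftovers.

Build the quality test into the plate. Add wells of dinitrophenylated BSA, which attracts freeze-damaged IgG on microarrays, and include an identically treated antibody to an unrelated protein. Transfer to ELISA and term-long storage are not established, so also compare that control fresh and repeatedly frozen without BSA to reveal susceptible coatings. Cross-reactions limited to those coatings need fresh antibody and a second method before anyone reports them.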